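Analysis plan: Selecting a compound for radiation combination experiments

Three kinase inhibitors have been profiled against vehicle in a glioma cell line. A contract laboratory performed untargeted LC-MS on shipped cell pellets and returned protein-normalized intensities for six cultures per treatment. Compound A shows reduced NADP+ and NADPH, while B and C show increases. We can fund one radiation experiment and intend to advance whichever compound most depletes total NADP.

Basis for selection. The existing ranking is provisional, including which compounds appear to deplete the pool. Generic processing can degrade and interconvert these cofactors, and each drug may change losses or ion suppression differently. Replication and normalization leave such bias intact. Its frequency and typical size are not established, so selection will rest on new measurements of all four treatments.

Preliminary review. We will compare each apparent change with precursors such as nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent enzymes. Inconsistencies will be flagged, but agreement will not exempt a compound.

New samples. Each treatment will have five fresh cultures, with companion wells for protein and spiking. Immediately after medium removal, cells will receive cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid and isotope-labeled standards. Extraction will last three minutes on ice. We will then protect NADPH by neutralizing with 9 µL of 15% ammonium bicarbonate per 100 µL. Cold centrifugation and targeted LC-MS will follow that day, with separate, freshly prepared curves for the two forms.

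Acceptance. For every treatment, each form will be spiked separately into the extraction solvent. We will assess interconversion and calculate recovery as (spiked result − unspiked result) / amount added. Recovery differences must be well below any difference used to rank compounds.

Decision. The endpoint is (moles NADP+ + moles NADPH) / protein. Figures will show individual cultures, each form, and fold changes with confidence intervals. The compound with the greatest validated depletion will advance, and any disagreement with the contractor will be reported. If none depletes the pool, none advances on this rationale.

Corroboration. For disputed results, we will test whether activating the kinase has the opposite effect, where feasible. If the pentose phosphate pathway is implicated, overnight [1,2-13C]glucose labeling will provide lactate M+1/M+2, corrected for natural abundance. We will interpret this only as approximate oxidative pathway flux relative to glycolysis.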